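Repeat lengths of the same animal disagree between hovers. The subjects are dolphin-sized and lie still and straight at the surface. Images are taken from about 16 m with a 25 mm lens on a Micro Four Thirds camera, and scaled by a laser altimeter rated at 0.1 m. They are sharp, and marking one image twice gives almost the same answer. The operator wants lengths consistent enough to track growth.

A quick diagnosis would blame posture or resolution and send the drone lower, making matters worse. The likelier cause is the height used for scaling. Tilt and spurious water returns can raise its effective error to 0.3–0.4 m, several times the rating. At 16 m, this alone moves lengths by about 2%.

Calibrate the lens, correct for tilt if the laser is fixed to the airframe, and smooth spikes from the log. Then, where permitted, fly again at about 45 m. The same height error now matters far less, which more than pays for the coarser image. Expect scatter to shrink by a factor of two to three. Mean accuracy should change little, so a consistent offset needs separate attention.

This remedy rests on few animals, and the cause is inferred. Confirm it by hovering repeatedly over a floating target of known length at several heights and comparing the means and standard deviations of relative error. Check that landmarks stay visible. Wider lenses, smaller subjects and better altimetry favour lower flights, and the benefit is less certain for arching, surfacing animals.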